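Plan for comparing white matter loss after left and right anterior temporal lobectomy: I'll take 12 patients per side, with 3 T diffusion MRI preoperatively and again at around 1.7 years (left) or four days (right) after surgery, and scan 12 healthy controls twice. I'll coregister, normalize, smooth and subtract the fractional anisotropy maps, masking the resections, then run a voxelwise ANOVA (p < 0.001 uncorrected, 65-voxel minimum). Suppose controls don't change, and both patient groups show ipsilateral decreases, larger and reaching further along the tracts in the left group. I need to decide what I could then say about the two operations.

The comparison depends on whether the postoperative scans capture the same stage of injury. Every left-sided patient is rescanned at about 620 days and every right-sided patient at four, so side and elapsed time are completely confounded.

The timing effect is likely to be large. At four days, severed axons are beginning to fragment and anisotropy can already be falling, but myelin clearance and gliosis take months or longer. By 1.7 years, Wallerian degeneration is established along the disconnected tracts. Identical operations would therefore be expected to give stronger, more distant decreases at the later scan, which is exactly the supposed pattern. Stable controls argue against measurement drift, but have no injury to evolve. Nor can an interval covariate help, since the groups do not overlap in time.

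The decreases may also mean different things. At four days, oedema, blood products and tissue displacement can lower anisotropy without permanent fibre loss, whereas late scans include atrophy and collapse around the cavity. These effects could dominate near the resection, beyond the mask, although they explain distant changes confined to tracts less well.

The supportable conclusion is that ipsilateral anisotropy is reduced four days after right lobectomy and about 1.7 years after left lobectomy. The results would not show that left-sided surgery causes more white matter loss. Elapsed time is the likeliest main explanation for the difference, and any true side effect cannot be separated from it. To compare the operations, the right-sided patients should be rescanned at about 1.7 years with the same protocol, with resection volume taken into account.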